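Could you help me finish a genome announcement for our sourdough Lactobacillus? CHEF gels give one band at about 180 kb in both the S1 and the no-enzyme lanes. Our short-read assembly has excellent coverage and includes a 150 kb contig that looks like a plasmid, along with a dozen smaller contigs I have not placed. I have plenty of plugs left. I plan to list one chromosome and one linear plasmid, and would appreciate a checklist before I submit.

Hold the count at "at least one" for now. Your no-enzyme well could contain a circle of about 180 kb that drops onto the existing band when S1 linearizes it. The gel would look just as you describe, and your leftover contigs could be pieces of that circle. Here is my plan.

First, rerun the pair with equal amounts of DNA. A heavier band after S1 would be suggestive, but loading and copy number prevent you from counting by brightness.

Second, investigate all twelve unplaced contigs, looking especially for replication genes. Excellent coverage does not tell you how many molecules they represent.

Third, wherever you can build a candidate circle, amplify outward from its ends and sequence the product to verify closure.

Fourth, and most important for the count, do a Southern blot of both lanes from the wells down. Design a probe from each of your own replicons and make sure it recognizes no other. A replication probe from some other plasmid could miss yours. If one probe lights the band in both lanes, while another lights the untreated well and the S1 band, two plasmids share that position.

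Fifth, test linearity directly. Labs disagree on whether untreated circles stay put, and some circles do form bands. For each plasmid, pick an enzyme with a single site far from any apparent end. A 180 kb circle will give one 180 kb fragment, whereas a linear molecule will give two smaller ones adding up to that size. Your probe may show only one of them. For a retained circle, add a digest that cuts the chromosome but spares the circle, and expect the signal to remain in the well.

Sixth, reconcile the assembly with the gel. Your 150 kb contig could well run at 180 kb, since linear plasmids can assemble short, possibly through loss of terminal repeats. A second replicon with a different assembled length could therefore still overlap it.

Submit an exact number once these results agree.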